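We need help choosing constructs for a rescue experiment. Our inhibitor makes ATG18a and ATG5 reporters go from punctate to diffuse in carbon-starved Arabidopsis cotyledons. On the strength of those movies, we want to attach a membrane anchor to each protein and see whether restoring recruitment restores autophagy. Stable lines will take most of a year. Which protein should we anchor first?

First find out whether either protein has left the membranes. Molecules distributed among tiny, stalled structures can give the same haze as soluble ones, so you could spend a year repairing a step that works.

Collect uninduced, starved plus vehicle, and starved plus inhibitor cotyledons under your movie conditions. Grind them in cold sucrose buffer without detergent, clear twice at 1,600 × g for 15 minutes, keep some lysate, and centrifuge at 137,000 × g for 20 minutes. Probe all fractions for ATG18a and ATG12–ATG5, checking separation with PIP2;7 and soluble UGPase. Divide each target/PIP2;7 ratio in the inhibitor pellet by its vehicle counterpart. Also assay ATG8–PE at about 30 minutes, using a 13% gel with 6 M urea and an atg5 null control.

A protein that leaves the pellet while its total stays constant is your anchoring candidate. If both remain or build up while ATG8–PE drops, shelve the anchors and investigate the steps from membrane association through lipidation. Check by flotation before changing course, since aggregates also sediment.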